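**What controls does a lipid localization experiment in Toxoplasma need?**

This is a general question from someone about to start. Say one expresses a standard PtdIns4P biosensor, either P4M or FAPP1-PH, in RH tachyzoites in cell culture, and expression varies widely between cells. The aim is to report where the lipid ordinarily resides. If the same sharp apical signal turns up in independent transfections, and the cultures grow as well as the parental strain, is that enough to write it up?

**Accepted answer**

No, because an artefact passes both tests. When cultured RH tachyzoites make a lot of either sensor, they often develop an apical cluster of tiny vesicles, which the sensor then lights up. The vesicles carry proteins destined for the secretory organelles called dense granules. Expect this within a day in about half of the vacuoles (the compartments parasites occupy in host cells) that contain expressing parasites. It recurs from one transfection to the next, and P4M cultures still appear to grow normally over a week.

The control you need is a way of seeing that structure independently of the sensor. An antibody to the granule protein GRA3 provides it.

Fix and stain one dish 24 hours after transfection. Sort vacuoles by sensor fluorescence into bright, dim and untransfected, aiming for around 50 of each. Then look at GRA3 only, and work out the fraction of each group with an apical cluster. One or two percent is ordinary background. For an additional control, express P4M K568A, a mutant that cannot bind the lipid and does not induce clusters.

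When expressing cells show no excess over untransfected ones, carry on with your sensor, and compare any spot with a Golgi marker such as TgSORTLR.

When the fraction grows with brightness, consider the spot a product of the sensor. You then have two remedies. One is to take localization from dim cells. No universal intensity limit has been worked out, so use the range where GRA3 looks as it does without sensor. The other is to use GOLPH3, which binds more loosely and causes clusters only in the odd very bright cell. Both approaches show the Golgi and small apical vesicles. If you stay with FAPP1-PH, take the localization images live, as fixation adds diffuse fluorescence.

Rerun the GRA3 count under your chosen conditions, and write up the pattern from cells that pass.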